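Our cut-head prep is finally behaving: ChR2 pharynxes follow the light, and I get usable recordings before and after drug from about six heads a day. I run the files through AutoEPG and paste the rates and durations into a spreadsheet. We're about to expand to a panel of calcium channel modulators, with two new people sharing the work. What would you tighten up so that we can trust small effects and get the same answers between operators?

I would first measure how much the result changes when nothing should. Have all three people run vehicle and one reference drug, such as nemadipine-A at a submaximal dose, on shared worms over about three days. That reveals drift, operator bias and the smallest effect you can trust.

1. Define duration. The usual E-to-R interval ends at corpus repolarisation, so it can miss terminal bulb effects, and nemadipine-A may lengthen pumps without changing it. Also measure to the bulb's small, later r spike, marked blind by hand because AutoEPG finds it unreliably. Leave unclear r spikes as missing and report each group's scorable fraction. This drug effect isn't seen everywhere, so check it in your pilot, filming the grinder if r is often unclear.

2. Fix the biology. Use day-one adults grown with the same retinal concentration, and standardise the cut position, pipette size, saline calcium and bath temperature.

3. Fix the pacing, because duration depends on rate. Keep your working protocol, or start with 10 ms flashes at 1 Hz, at about twice threshold intensity. Check light power at the sample weekly. Score the fraction of flashes followed separately, since blockers may cause failures.

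4. Time every step. Try five minutes of settling, two of baseline, and a fixed exposure long enough for the reference response to plateau. Add washout where possible, though hydrophobic drugs may not reverse.

5. Interleave vehicle heads daily, since rundown can mimic block. Match DMSO, ideally at 0.1% or less, dilute drugs freshly, protect dihydropyridines from light, and use one compound per head, watching for carryover in tubing.

6. Code and randomise the solutions, and have everyone test every compound. Agree on baseline exclusions beforehand, such as following below 95% or duration drifting over 10%.

7. Lock the AutoEPG version, settings and rules for manual correction and marking r. Have everyone analyse the same ten files, including drug traces, where shrinking spikes can fool detection. Replace pasting with a script that retains file name, operator and date.

8. Treat each head as one replicate. Compare its change in each median duration with vehicle changes, using two-sided tests and accounting for day and operator. Detecting an effect equal to one standard deviation of those changes takes about 17 heads per group for 80% power.

At six heads a day, I would screen with six to eight per compound, then confirm hits in a separate, properly powered experiment with several concentrations.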